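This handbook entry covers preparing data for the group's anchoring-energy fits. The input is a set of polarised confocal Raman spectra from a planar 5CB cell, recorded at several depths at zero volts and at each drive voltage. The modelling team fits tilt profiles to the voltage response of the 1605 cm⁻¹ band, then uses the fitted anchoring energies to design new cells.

1. Do not submit raw off/on ratios. Switching changes the refractive index and hence the focus, creating depth-dependent signal changes that the fit would mistake for anchoring.
2. Divide each 1605 cm⁻¹ intensity, S, by the same spectrum's 625 cm⁻¹ intensity, N, because both share the optical change. Confirm on an aligned, untwisted cell that N ignores polarisation.
3. Submit R = (S_off/N_off)/(S_on/N_on) for every depth and voltage, with both bands' noise propagated. Only differences remaining in R support different reorientation.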